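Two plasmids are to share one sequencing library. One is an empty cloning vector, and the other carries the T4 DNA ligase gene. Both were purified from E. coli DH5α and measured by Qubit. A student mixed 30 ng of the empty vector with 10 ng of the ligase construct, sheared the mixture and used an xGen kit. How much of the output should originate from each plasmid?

Reads follow fragment numbers, which follow mass, so each share is m / Σm whenever the measured masses m are sound.

They are unsound for DNA from T4 particles, whose glucosylated, hydroxymethylated cytosines apparently make Qubit read about threefold low, producing surplus reads in single-stranded ligation libraries. A T4 gene replicated on a plasmid in DH5α has none of that chemistry and carries only sparse host methylation.

Use the readings as they stand. About 30/40, or 75%, should originate from the empty vector, and 25% from the construct, including its backbone.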